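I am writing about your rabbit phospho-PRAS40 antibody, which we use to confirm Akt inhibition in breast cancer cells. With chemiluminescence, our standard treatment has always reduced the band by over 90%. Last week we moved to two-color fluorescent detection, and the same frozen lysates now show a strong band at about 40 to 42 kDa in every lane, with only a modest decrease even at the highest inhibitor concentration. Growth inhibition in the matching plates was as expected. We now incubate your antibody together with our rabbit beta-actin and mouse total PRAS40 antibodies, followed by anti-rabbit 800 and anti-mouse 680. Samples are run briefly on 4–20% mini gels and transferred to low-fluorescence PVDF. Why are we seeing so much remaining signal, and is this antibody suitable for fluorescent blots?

The remaining band is almost certainly beta-actin. Your actin and phospho-PRAS40 antibodies are both rabbit, so the anti-rabbit 800 detects both, and a short run will not separate actin at 42 kDa from PRAS40 at 40 kDa. The constant actin signal therefore masks the loss of phosphorylation. Nothing here suggests that the inhibition failed or that the antibody is unsuitable for fluorescence.

1. Rerun the same vehicle and highest-dose lysates on a fresh blot without the actin antibody. The decrease of over 90% should return. Avoid stripping the old membrane, as residual actin signal could mislead you.
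2. Quantify phospho-PRAS40 at 800 relative to mouse total PRAS40 at 680. Check once that each gives a similar signal alone and combined, since they bind the same protein.
3. For a loading control, image a reversible total protein stain before blocking, or use a well-separated protein such as vinculin at about 120 kDa. Mouse anti-actin would only move the overlap into your total PRAS40 channel.

If the band persists without actin, probe a strip with only the mouse primary and both secondaries. A band at 800 would indicate secondary cross-reactivity or channel bleed-through, so switch to highly cross-adsorbed secondaries at about 1:15,000 and avoid saturating the 680 channel.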